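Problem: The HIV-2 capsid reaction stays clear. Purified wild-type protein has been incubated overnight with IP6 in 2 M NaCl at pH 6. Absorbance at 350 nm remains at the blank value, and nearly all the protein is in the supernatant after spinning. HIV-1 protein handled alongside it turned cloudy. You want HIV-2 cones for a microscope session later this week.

The likely cause is the anion. Chloride appears to inhibit HIV-2 capsid assembly, so even 3 M NaCl with IP6 and days of waiting is unlikely to help. Replace it with 1 M potassium glutamate, which usually brings cloudiness within minutes. Sodium glutamate also serves, but acetate is unreliable. Move to pH 7.0 as well, since the acidic buffer used for HIV-1 cones makes HIV-2 form mainly small spheres.

1. Mix 40 µL of 2.5 M potassium glutamate, 5 µL of 1 M potassium HEPES and 2 µL of 50 mM IP6, each at pH 7.0, with 1 µL of water.
2. Finish with 52 µL of protein at 10 mg/mL, giving 200 µM in 100 µL. Assembly may start at once.
3. Hold at 37 °C for an hour, reading absorbance at 350 nm against a protein-free blank. Allow several hours if the rise is slow.
4. Before spinning, place 3.5 µL on a grid for 90 seconds. Wash and stain with 2% uranyl acetate.
5. Centrifuge the rest at 16,000 × g for ten minutes at room temperature, and wash the pellet with complete assembly buffer. Run total, supernatant and pellet samples on a gel.
6. Examine the grid, because aggregates also scatter light and sediment. Classify at least 50 particles from several positions, and discount small differences, since particles settle unevenly.

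Expect cones and tubes with some spheres. For more cones, use a more concentrated stock to bring the protein toward 500 µM, leaving the pH alone. For tubes, try pH 8, and for open tubes and sheets, leave out IP6.

The evidence is narrow, the mechanism is unknown, and experience varies among labs. Other isolates or interface mutants may respond differently, so test your preparation in both salts at pH 7.0.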